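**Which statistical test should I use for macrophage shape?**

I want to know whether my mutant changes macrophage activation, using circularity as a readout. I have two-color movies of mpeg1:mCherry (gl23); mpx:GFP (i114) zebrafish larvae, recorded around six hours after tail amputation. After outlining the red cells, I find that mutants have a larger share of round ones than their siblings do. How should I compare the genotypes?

Remove cells whose cytoplasm is evenly red and green before testing anything. They are neutrophils, some of which gl23 labels. Because neutrophils are rounder, recruiting more of them can masquerade as a change in macrophage shape.

Set thresholds with single-transgenic siblings, inspect individual slices, and retain red-only cells, including those with just green inclusions. Average their circularity within each larva, then compare genotypes with Welch's t-test. The extent of overlap is not widely established, so also report double-positives as a fraction of all labeled cells for each genotype.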